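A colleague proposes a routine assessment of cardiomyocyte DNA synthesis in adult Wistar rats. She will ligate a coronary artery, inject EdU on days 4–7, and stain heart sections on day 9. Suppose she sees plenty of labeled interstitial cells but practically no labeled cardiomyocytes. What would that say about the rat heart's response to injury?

That pattern arises when delivery and staining work but cardiomyocyte synthesis is absent, too rare to count, or happening at another time. EdU captures only synthesis shortly after dosing. In permanently ligated young adult male FVB/NJ mice, labeling peaks around days 12–15, and the first week gives roughly a tenth as much or less. Rats may differ, so check before declaring no response. Give identical courses on days 4–7 and 12–15, with at least three injured rats per group. Harvest two days after the final dose and score blind. If late labeling is much higher, adopt that window.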